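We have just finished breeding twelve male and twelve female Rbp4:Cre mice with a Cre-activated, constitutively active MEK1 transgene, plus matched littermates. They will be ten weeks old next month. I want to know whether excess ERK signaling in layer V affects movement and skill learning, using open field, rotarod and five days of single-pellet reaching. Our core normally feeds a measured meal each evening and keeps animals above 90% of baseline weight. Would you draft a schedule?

Please do not put this line on the evening meal regimen. Your driver is also active in liver, where ERK governs hepatocyte proliferation and survival. The mutants develop enlarged livers, and even mild ongoing restriction can make them ill or kill them. The 90% rule may not protect them, particularly if liver mass hides tissue loss. Nobody has established why or how often they die.

**Before starting.** Use a few ten-week-old mutants and littermates to compare liver-to-body weight ratios and test for hepatic recombination. Run open field and rotarod on the rest while they are fully fed.

**Days 1-7, or longer.** Put sucrose pellets in the home cages alongside unlimited chow.

**Days 8-11.** Give two days of habituation to the reaching box, then two of shaping. A mouse must reach at least 20 times during shaping to continue.

**Days 12-16.** Take chow away 2-4 hours before the day's only session, and return it immediately afterward. End the session at 5 minutes so that motivation stays high. Handle controls exactly the same way.

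Try the 2-hour fast in a few animals beforehand, and go longer within that range only if they are healthy but reluctant. Pilot females separately, because support for this schedule is limited to males trained for five days. Score body condition every day, suspend fasting and seek veterinary advice if illness appears, and arrange a necropsy for any death.

**Analysis.** Reaching success is successful retrievals divided by attempts. Confirm that it rises in controls, and check whether genotypes differ in attempts or exclusions.

Expect mutants to travel less in the arena despite normal rotarod performance. Call that reduced spontaneous activity and list liver pathology as a plausible, untested cause, since littermates with normal livers cannot control for it. A Nex:Cre cross provides a useful comparison, as unchanged distance there argues against a cortical origin without settling the matter. A claim about layer V needs activation confined to brain, for example with a locally injected Cre-dependent virus.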